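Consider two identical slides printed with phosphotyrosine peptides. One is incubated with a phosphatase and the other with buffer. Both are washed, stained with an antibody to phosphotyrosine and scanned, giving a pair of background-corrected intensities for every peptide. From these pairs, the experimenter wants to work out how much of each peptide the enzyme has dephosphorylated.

Assume that signal is proportional to accessible phosphopeptide. Let d be the fraction chemically altered and m the fraction of the remainder hidden by bound protein. Then treated signal = buffer signal × (1 − d)(1 − m), so:

Loss = 1 − (treated / buffer) = d + m(1 − d).

One measurement cannot determine two unknowns. Complete masking and complete dephosphorylation give identical readings, however often they are replicated.

To isolate d, drive m toward zero. Before staining, strip both slides with 6 M and then 3 M urea, 20 minutes apiece, and wash with water. Use an anti-enzyme antibody on parallel slides to check for retained protein.

Because d includes changes made by contaminants, also test a catalytic mutant at equal concentration. Any loss it causes needs explaining, and may reflect trapping of real substrates. Inhibitor or competing peptide should preserve signal, but can reduce both d and m, so neither separates them.

Finally, d does not identify the chemical change. That requires reacting soluble peptide with enzyme and following dephosphorylated product over time by HPLC, alongside a known substrate and a random non-hit. Until product appears, a faded spot identifies only a candidate.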